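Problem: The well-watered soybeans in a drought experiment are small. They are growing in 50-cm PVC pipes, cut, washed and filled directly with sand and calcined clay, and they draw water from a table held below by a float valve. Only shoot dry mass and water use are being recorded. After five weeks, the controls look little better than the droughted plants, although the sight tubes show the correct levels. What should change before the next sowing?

The mix is touching bare PVC. Soybean in this system can grow stunted and shallow-rooted unless the pipe has a polyethylene sleeve. Sleeves are easily omitted from shoot-only work because they look like aids to root extraction, but omitting them can compromise even the controls.

Wash out a few controls to check rooting depth, then rebuild.

1. Cut polyethylene tubing for every rooting pipe. Include the borders, since small border plants shade their neighbors less.
2. Choose a clay product in which you have grown healthy plants to maturity. Some clay wicks well yet causes necrotic leaf spots and early death. Blend 40% clay with 60% granitic sand by volume.
3. In a capped lower pipe, 10 cm wide and 40–60 cm tall, place mix over 5 cm of gravel at the inlet. Reconnect the sight tube and reservoir-fed float valve.
4. Cover with 36-µm nylon mesh and attach the rooting pipe. Insert its sleeve, open at the bottom so that mix touches mesh, and fill while tapping.
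5. Set the water table 2 cm below the mesh, saturate from above, and drain until moisture stabilizes, about four days.
6. Sow, cap until emergence, and mulch with 1 cm of gravel. After establishment, lower the table in the drought columns.
7. Multiply the fall in reservoir level by reservoir cross-sectional area to obtain water use, omitting about four days after each table change. Confirm steady moisture profiles and negligible loss once shoots are cut.

If controls remain small, recheck the liner and clay, then measure surface moisture. It may be only about 20% by volume, in which case a shorter column may help.

The evidence for sleeves is limited to one soybean system, and the cause and size of the effect are uncertain. You can check it by comparing shoot mass and rooting depth in replicated lined and unlined pipes.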